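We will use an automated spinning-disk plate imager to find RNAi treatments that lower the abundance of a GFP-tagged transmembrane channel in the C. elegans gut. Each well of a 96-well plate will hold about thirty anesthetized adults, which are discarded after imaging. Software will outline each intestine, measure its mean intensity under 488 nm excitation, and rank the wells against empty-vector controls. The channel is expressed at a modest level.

Ranking live wells would confuse changes in gut granule fluorescence with changes in the channel. Before plating, we will therefore fix levamisole-free worms in 95°C water, using the shortest effective exposure between a few seconds and a minute, and cool them promptly. This nearly eliminates granule fluorescence and generally preserves membrane-anchored GFP, unlike soluble GFP. At identical settings, untagged worms must give (fixed − background)/(live − background) far below one, and tagged worms must match live siblings in brightness and pattern in granule-free regions. Because heat reshapes the lumen, hits will also be checked live.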